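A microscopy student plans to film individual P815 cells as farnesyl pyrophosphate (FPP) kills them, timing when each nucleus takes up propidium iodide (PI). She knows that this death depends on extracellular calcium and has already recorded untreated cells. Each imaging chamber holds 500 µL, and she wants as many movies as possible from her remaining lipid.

**1. Most people would first add FPP to cells in calcium-containing imaging buffer. Why is that costly?**

FPP can precipitate there, even if its stock is calcium-free, so less probably reaches the cells. She could need 30–60 µg/mL, whereas roughly 9–12 µg/mL may suffice in saline with calcium added later.

**2. How should she run each chamber?**

She should wash the cells twice in calcium-free PBS and image a baseline in 400 µL of 0.9% NaCl with 2.5 µg/mL PI. She then mixes in 100 µL of 5× FPP in saline and waits 10 minutes. Only then does she gently mix in 10 µL of 100 mM CaCl₂, giving 2 mM, and film for an hour. Every chamber gets the same delay.

**3. What should she verify first?**

She should titrate across 6–30 µg/mL and confirm that nuclei stay dark with either FPP or calcium alone. Because the precipitation explanation is unproven, she should also test both addition orders in one buffer and inspect the chambers for particles.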